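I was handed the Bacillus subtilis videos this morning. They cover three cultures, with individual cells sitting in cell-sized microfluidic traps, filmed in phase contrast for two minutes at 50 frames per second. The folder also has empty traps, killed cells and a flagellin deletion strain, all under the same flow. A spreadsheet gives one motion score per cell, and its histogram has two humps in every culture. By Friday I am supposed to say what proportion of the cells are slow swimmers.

Above all, I need to follow each cell through time and see whether the slow ones stay slow. In a space this tight, a good swimmer can go quiet for a long stretch, perhaps because the walls interfere with its flagellar bundle. The spreadsheet would put it in the lower hump. Agreement among cultures cannot reassure me, since all three would carry that error.

I'll extract mean intensity per trap, slide a 5-second window along it, and compute M(t) as the window's standard deviation divided by that of an empty trap. The killed cells and deletion strain get the same treatment to establish my baselines. I won't use them as an initial filter, which could cost me about half the low group.

Next I'll pool the M values, giving every cell equal weight. If I see two modes, I'll fit two Gaussians and take the crossing of their weighted densities as my threshold. Otherwise I'll present the continuous distribution. Then I'll plot individual traces, looking for cells that visit both levels.

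For each cell I need its slow-spell durations and q, the proportion of its windows under threshold. I'll provisionally call q above 0.9 persistently slow, below 0.1 persistently fast, and anything else switching. Those limits are untested, so I'll vary them along with the window length.

Are two minutes enough? I'll repeat the calculation at 30, 60 and 90 seconds. If the persistently slow fraction is still dropping at 120, I have an upper bound and need longer videos. Error bars will come from resampling cultures and cells, because overlapping windows aren't independent.

Friday's answer will be persistently slow cells over all cells, accompanied by the other two fractions, the recording length, and the number of slow cells resembling the deletion strain. I'll list mean q separately as time spent slow. I can't predict the spreadsheet's bias, so I'll compare the two estimates directly. All of this describes motion in our traps, and free-swimming speed would require unconfined tracking.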